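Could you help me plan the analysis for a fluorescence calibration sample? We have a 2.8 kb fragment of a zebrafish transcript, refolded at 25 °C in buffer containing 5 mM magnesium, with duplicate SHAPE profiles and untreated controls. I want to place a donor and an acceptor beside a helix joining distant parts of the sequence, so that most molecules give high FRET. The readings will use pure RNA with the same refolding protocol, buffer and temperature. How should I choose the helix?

Choose it from the SHAPE-directed model, and favor unreactive strands. That approach can mislead people who are hunting for biologically functional contacts, because transient or protein-dependent pairings may be missing from refolded RNA. They need candidates from an unrestrained fold too. Your readings will be taken under the probing conditions, and you need a helix present in most molecules, which is what your data describe.

1. Check the profiles. Subtract the untreated background, normalize, and confirm that the duplicates agree. Mark poorly measured positions as missing so that they are not mistaken for protected ones.

2. Fold all 2.8 kb with the reactivities, using the pairing term m × ln(reactivity + 1) + b, with m = 2.6 and b = −0.8 kcal/mol, or the values established for your reagent and readout. Leave the pairing distance unlimited, since a cutoff would remove the helices you want.

3. Calculate pairing probabilities under the same restraints, and rank the long-range helices by them.

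4. Keep well-defined stems with low reactivity on both sides. Pass over any with a reactive strand or a probable local competitor, since either could mean that many molecules hold your dyes apart. You need not spend constructs on helices predicted only without SHAPE.

5. Pick a first choice and a backup. Put the labeling sites near the same end of the stem, one on each strand, so that the dyes should lie well within their Förster radius without touching or interrupting the pairing.

6. Refold the labeled RNA by your existing protocol. Compare it with unlabeled material on a native gel, and reprobe if the mobility changes, because labeling can disturb a fold.

7. Measure FRET alongside donor-only and acceptor-only controls. If the signal is low, check labeling efficiency before moving to the backup helix.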